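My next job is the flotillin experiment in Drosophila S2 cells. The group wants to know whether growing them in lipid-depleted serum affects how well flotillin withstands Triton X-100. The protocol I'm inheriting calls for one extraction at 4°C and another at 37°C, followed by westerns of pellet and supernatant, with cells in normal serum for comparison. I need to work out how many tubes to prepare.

I should prepare a third set for 20°C. Agreement in the cold and the warm would tell me nothing about the range between, where differences can be large. Acylated reporters in Lotmaria passim mostly pellet at 20°C in wild type and dissolve in the LpBBS2 mutant, despite matching at both ends. For fly cells, 20°C is just my opening guess. If flotillin is soluble in both cultures I'll cool it, and if neither releases any I'll warm it. I'll then keep that setting and base my answer on pellet-to-soluble ratios from independent cultures.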